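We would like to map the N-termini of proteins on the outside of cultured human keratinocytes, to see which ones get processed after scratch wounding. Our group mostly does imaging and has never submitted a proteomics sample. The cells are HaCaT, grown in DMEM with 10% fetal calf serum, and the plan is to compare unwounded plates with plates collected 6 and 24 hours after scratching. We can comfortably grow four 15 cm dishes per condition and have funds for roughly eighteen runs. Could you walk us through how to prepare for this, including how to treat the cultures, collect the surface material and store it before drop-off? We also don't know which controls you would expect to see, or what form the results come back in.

Talk to the facility first, because this needs N-terminal enrichment, which many don't offer. I'd ask for surface biotinylation followed by TAILS or HUNTER enrichment. Subtiligase labeling of live cells is more direct if they have it.

Run four independent replicates per condition (12 runs), three unbiotinylated controls and three pilots, the pilots first to check whether one dish suffices. Scratch confluent dishes densely with a comb, match medium changes and harvest together.

Wash off serum thoroughly, label with 0.5 mg/mL sulfo-NHS-SS-biotin in PBS for 30 minutes on ice, and quench with glycine. Scrape with protease inhibitors, never trypsin, snap-freeze pellets and store at −80°C. Tell the facility that the label modifies N-termini and lysines.

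Expect a spreadsheet of peptides, start positions, fold changes and adjusted p values. Internal starts that rise after wounding are your candidate cleavages. Some may come from serum proteases acting during culture, such as plasmin or possibly a chymotrypsin-like activity, so use one serum lot and recheck key hits by blot in serum-free medium.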